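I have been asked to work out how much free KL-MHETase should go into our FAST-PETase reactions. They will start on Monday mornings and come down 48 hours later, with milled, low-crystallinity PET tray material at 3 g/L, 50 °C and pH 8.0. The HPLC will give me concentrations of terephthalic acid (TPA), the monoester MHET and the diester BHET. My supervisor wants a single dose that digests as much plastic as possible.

Above all, I need to rank the doses by Wednesday's total conversion, next to a flask with no KL-MHETase. It would be tempting to keep adding enzyme until MHET vanishes, but turning MHET into TPA does not itself dissolve any more plastic. I will therefore add up the moles of all three products, multiply by 192.2 g/mol and divide by the grams of PET I weighed in. Purity, meaning TPA over that sum, gets its own column.

I expect Tuesday to look discouraging, because extra KL-MHETase reduces first-day conversion even as it cleans up the product. By Wednesday, roughly one KL-MHETase per three FAST-PETase molecules should be in front. Not every lab gets the same result, so I will check ours while choosing the dose. FAST-PETase stays constant, KL-MHETase goes in at zero, one-third and one molar equivalent, and three flasks of each get sampled on both mornings.

If a mixture leads on Wednesday, I will recommend it whatever Tuesday showed. If neither does, I will first try adding KL-MHETase after the digestion.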